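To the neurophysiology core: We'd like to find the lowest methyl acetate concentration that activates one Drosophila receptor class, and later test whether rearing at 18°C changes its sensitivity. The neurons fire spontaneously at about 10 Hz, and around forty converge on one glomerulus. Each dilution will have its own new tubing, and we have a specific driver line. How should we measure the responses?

Reply: Carryover is the usual concern at trace concentrations, but dedicated tubing deals with that.

What shapes our choice is that your signal is spread thinly across many noisy channels. Inspected separately, each may look unchanged, although their combined output has clearly risen. Here the channels are neurons, and one extra spike in half a second is smaller than the ordinary variation of about two. A dozen electrode recordings could leave you overstating the threshold.

We suggest two-photon GCaMP6f imaging of the terminals, including dilutions at which electrodes find nothing. It can uncover responses there, probably because every trial pools dozens of axons, although the gain for your odor is unknown. We'll take ΔF/F from the whole labeled glomerulus in six to eight flies, average repeats per animal, and look for a dose-dependent signal above solvent.

For the temperature comparison, book the electrode rig too. Cooler development can enlarge terminal calcium responses without detectably changing firing, probably through more and larger synapses. Collect spike dose-response curves for both rearing groups, and compare them with the images before attributing anything to receptor sensitivity.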